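Two separate peaks on a sizing column might persuade you that the synaptic proteins gephyrin and collybistin do not associate. That is what gephyrin trimers give in plain buffer. Supply brain lipids or larger gephyrin assemblies, however, and a complex appears, probably because gephyrin can then make a necessary contact with itself.

Malaria antibodies can be underrated too. They prompt immune cells to swallow live parasites at doses too low to work on beads carrying the purified coat protein, possibly because the natural surface is so densely repetitive. Each convenient preparation conceals activity that a more native one reveals.

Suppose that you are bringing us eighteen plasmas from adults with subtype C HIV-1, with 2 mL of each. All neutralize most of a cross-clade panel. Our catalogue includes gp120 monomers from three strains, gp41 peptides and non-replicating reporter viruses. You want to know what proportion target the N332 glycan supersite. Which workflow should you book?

Notice that some of these reagents are excerpts from a larger structure. Without the adjoining material that braces or extends a binding site, they can let real partners go. Monomeric gp120 relates to the viral spike much as coated beads do to the parasite, or lipid-free gephyrin to its fuller assembly. Antibodies may pass it by, whether through a preference for intact spikes or a difference in glycans. Adsorption alone could therefore put your proportion too low.

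Book direct N332 testing for all eighteen, because neutralization that survives gp120 can still depend on this site. We compare parental pseudoviruses with stock single and double glycan knockouts, the doubles catching antibodies that can fall back on a neighbouring glycan. We look for reduced titers in more than three backgrounds, preferably of different subtypes. Published experience is mixed, so add three or four adsorption rounds to check for the discrepancy in your samples. Count plasmas with consistent knockout effects even when depletion fails.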